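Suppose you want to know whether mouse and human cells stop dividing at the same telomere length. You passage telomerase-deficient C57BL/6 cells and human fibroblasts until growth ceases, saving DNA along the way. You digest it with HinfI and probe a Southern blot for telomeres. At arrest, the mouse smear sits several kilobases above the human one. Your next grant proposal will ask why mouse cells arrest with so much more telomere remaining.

A terminal restriction fragment contains both the repeats and all the DNA back to the nearest cutting site. In humans, that extra stretch is a few kilobases. In these mice it is roughly ten, sometimes more. The gap behind your proposal could therefore vanish, or even reverse, once you subtract it.

How do you find the amount? The probe sees only repeats, while migration reflects the whole fragment. Take your mouse passages and a wild-type sample, quantify them fluorometrically after digestion, and load equal amounts on one gel. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate total signal, I = ΣODᵢ, and mean length, M = I/Σ(ODᵢ/Lᵢ). Now fit M = S + kI and check that the points follow a line. At zero signal no repeats remain, so S is your subtelomere.

Subtract S from the mouse mean at arrest, and correct the human value with its own offset. If the mouse mean lies close to S, measure the tracts by nanopore sequencing. Only then decide whether you have a difference to explain.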